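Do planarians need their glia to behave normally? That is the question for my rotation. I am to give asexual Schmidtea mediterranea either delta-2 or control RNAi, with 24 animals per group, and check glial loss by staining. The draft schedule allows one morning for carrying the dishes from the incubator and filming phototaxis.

Ordinarily I would film rested worms once, but that would miss most of the defect. These knockdowns barely trail controls until they are shaken under light, after which only the knockdowns run late or fail. If glial loss is the cause, as seems likely, depleting glia without touching Notch should do the same.

For this rotation, I will film a baseline, give both groups 20 minutes at 75 rpm under a direct LED at steady temperature, and film again. I will compare their changes, keeping every worm that never finishes.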